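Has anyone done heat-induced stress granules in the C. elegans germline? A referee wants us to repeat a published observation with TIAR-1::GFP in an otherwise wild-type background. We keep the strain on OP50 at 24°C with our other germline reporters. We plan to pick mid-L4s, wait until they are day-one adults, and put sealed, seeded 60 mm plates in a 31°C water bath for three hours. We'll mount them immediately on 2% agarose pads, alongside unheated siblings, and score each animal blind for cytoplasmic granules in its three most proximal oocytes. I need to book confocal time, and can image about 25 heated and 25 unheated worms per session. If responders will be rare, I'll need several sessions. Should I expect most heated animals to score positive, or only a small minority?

Heat-induced condensation of TIAR-1 in the germline is established biology, so I'm asking whether anything in this setup would blunt it. Rearing at 24°C is my main doubt, because the step to 31°C is only seven degrees, against eleven from the usual 20°C, and warm acclimation could raise the threshold. But 24°C is within the fertile range and routine for germline reporters, whereas 31°C is about four degrees beyond where reproduction fails. Acclimation would have to make three hours there nearly unremarkable to an oocyte, which I doubt.

Could the worms get less heat than intended? A few millimetres of agar in a water bath should equilibrate in minutes. Even allowing fifteen for the plastic and trapped air, over 90% of the exposure remains. Granules dissolve during recovery, typically over tens of minutes to hours, so immediate mounting should catch them. That leaves out the imaging queue, though. At an assumed two minutes per worm, the last of 25 waits about fifty minutes, which risks some fading in heated animals and some mounting stress in controls.

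Oocytes arrested by sperm depletion also form granules, but day-one hermaphrodites staged as L4s should have plenty of sperm, and seeded plates exclude starvation. Scoring three large oocytes gives me ample cytoplasm in which to see a response. Since every animal receives the same sustained stress, I see no reason for only a few to react. Nor does the booking depend on near-complete penetrance, as even 10 of 25 against 1 of 25 would be a clear difference.

I expect most heated animals to score positive, with roughly 85 to 90% confidence. I'd book one session on that basis, and stagger the plates so that small matched batches of heated and unheated worms are imaged within about fifteen minutes of mounting.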